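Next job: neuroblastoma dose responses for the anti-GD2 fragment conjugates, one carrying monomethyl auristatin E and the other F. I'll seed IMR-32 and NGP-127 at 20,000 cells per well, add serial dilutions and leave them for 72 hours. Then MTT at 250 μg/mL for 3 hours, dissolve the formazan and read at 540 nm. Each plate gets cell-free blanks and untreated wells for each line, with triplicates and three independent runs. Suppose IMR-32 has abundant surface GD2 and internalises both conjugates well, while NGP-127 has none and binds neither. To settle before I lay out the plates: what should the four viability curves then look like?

The obvious expectation is two falling curves for IMR-32 and two nearly flat ones for NGP-127. Could NGP-127 simply be more resistant to auristatins, making the gap look like targeting? For that to be the main explanation, both lines would have to receive comparable amounts of drug. Here IMR-32 binds and internalises the conjugates, while NGP-127 gets only what enters by fluid uptake or is released into the medium. Even a sensitive line should be spared at low doses on those terms. Extra resistance would widen a gap that delivery already creates, affecting the fold selectivity without changing the pattern.

So I expect both IMR-32 curves to fall sigmoidally by 72 hours, with their order depending on drug loading and release. Both NGP-127 curves should stay near 100% of their own untreated wells. Any dip at the top doses is likelier with E, which crosses membranes once released much more readily than the charged F. I'll use the same wide dilution series for both lines, expecting selective killing of IMR-32 by both conjugates.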